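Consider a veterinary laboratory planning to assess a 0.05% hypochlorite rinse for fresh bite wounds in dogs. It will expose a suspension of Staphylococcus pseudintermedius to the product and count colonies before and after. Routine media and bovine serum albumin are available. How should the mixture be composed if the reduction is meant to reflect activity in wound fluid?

Log reduction is log10(starting count/survivors). Organic matter consumes chlorine, so survivors depend on the load, and a substitute for exudate must be judged by the killing it permits.

With hypochlorite labelled <0.08%, low albumin alone permits several log10 more killing than equally diluted acute exudate. Albumin plus erythrocytes permits less than exudate, despite similar total protein. Protein content therefore cannot select the load. Peptone at 2 g/L with albumin at 0.3 g/L comes much closer.

Now work backwards. Mixing suspension, albumin and rinse 1:1:8 dilutes each of the first two tenfold. The albumin stock must thus contain 3 g/L, and the bacteria must be suspended in 20 g/L peptone: sterile broth with 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. Hold suspension and albumin together for two minutes at room temperature, add rinse, then neutralize and count at 1, 5 and 15 minutes.

The match is known for two rinses against S. aureus and Pseudomonas aeruginosa. For this canine application, also run an equal inoculum in standard diluent with identical albumin. Clearly less killing in broth demonstrates load dependence, without identifying which load matches bites. Report both, leading with the broth result.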